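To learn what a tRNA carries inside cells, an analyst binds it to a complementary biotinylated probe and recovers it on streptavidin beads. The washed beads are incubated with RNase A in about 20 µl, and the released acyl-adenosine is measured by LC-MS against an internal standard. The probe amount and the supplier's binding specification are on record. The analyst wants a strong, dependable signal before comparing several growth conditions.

**Question 1. How should the quantity of beads be chosen, and why not simply use plenty?**

Multiply the picomoles of probe by 1.25 and divide by the oligonucleotide capacity in pmol/mg to obtain a starting mass in milligrams. Further beads have almost nothing left to capture, yet they can interfere with product release in a small volume. A twofold excess may forfeit most of the signal. An internal standard added afterward cannot reveal that loss.

**Question 2. What should be increased when the signal is too low?**

Increase total RNA first, because it supplies the molecule being measured. The gain may be less than proportional. Then hold both RNA and beads constant across conditions, so that differences in recovery do not pass for differences in charging.

**Question 3. How far can the calculated mass be trusted?**

It is a first estimate based on sparse evidence. Verify it with triplicate portions of a single RNA sample at half, equal and double that mass, and pick the least that performs near the maximum. Extra beads can still help when capacity falls well short of the probe.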